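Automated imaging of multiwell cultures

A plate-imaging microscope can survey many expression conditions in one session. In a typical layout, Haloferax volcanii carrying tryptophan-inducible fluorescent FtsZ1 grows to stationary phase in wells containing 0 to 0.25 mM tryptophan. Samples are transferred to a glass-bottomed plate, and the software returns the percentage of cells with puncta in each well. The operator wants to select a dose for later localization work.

Rank wells by punctum brightness and reversibility, because percentages can stay flat while protein levels climb. Leakage alone produces several faint puncta per stationary cell, whereas continuous induction can produce one roughly tenfold brighter body.

Disable per-well autoexposure, avoid saturation, and export punctum count, area and intensity above background. Dilute into a matching fresh plate and image at 0, 6, 12 and 18 hours. Uninduced puncta should clear within about 12 hours. Choose a dose giving midcell rings without lasting bright bodies, which are probably aggregates. These figures are provisional, so confirm them for your construct.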